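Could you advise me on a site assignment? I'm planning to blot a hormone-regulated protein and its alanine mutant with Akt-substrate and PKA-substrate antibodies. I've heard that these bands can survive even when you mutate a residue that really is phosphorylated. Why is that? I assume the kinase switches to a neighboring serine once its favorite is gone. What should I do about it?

You needn't assume switching. On SIK2 overexpressed in mouse hepatocytes, each antibody detects several sites, and glucagon's signal survives until three or four are mutated together. Overlapping motif recognition is the likely explanation, though unproven.

To check your protein, express both versions near endogenous levels, with and without hormone. Compare their hormone-induced increases in phospho-signal divided by total recovered protein. If the mutant's falls to background, your site is required for the signal. Otherwise, keep it, find further sites by mass spectrometry, including partial motif matches, confirm them on endogenous protein, and combine the mutations.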